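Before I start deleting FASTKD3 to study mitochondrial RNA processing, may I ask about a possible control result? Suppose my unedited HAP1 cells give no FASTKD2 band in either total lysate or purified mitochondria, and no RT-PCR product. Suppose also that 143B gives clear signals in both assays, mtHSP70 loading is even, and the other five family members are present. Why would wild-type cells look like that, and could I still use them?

That pattern would mean your stock lacks detectable FASTKD2, since the controls show that both assays work. Wild-type HAP1 can be in this state, although other laboratories' stocks express the gene. Neither the cause nor the frequency is known, and missing mRNA does not by itself identify a mechanism.

Your FASTKD3 knockout would therefore lack two family members. Whether that changes its phenotype hasn't been established, but you could say nothing about FASTKD2's ability to compensate.

After editing, blot the family and related processing proteins next to the parent. FASTKD5 can be reduced in cells lacking FASTKD3. Mutual stabilization is one possibility and clonal variation is another, so confirm any drop with a second clone or a rescue.

If you only need to know whether this stock requires FASTKD3, keep it, compare parental, knockout and rescued cells, and report the missing FASTKD2. For a broader claim, try restoring FASTKD2 or obtain an expressing stock, and test those cells yourself before editing them.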